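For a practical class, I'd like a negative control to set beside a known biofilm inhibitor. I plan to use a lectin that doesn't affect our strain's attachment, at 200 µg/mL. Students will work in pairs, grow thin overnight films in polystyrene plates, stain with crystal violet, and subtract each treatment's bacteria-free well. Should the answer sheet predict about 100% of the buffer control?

That prediction relies on an ingredient contributing equal colour whether or not anything grows beside it. Even a biologically inactive substance can break that rule, because the cells may act on it.

Your lectin probably clings to polystyrene and picks up dye, and growing bacteria may leave less of it there. Students could then calculate far below 100%, even a negative percentage, and mark your negative control as an inhibitor.

Because protein can stain more in sterile medium than in a culture, change the worksheet so that both lectin and buffer cultures are blanked on sterile medium with buffer. Have students record the bacteria-free lectin wells on their own line, labelled as interference. Expect roughly 100%, or more if some background persists. Proteins and plates may differ, so run all four groups yourself before printing the answer.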